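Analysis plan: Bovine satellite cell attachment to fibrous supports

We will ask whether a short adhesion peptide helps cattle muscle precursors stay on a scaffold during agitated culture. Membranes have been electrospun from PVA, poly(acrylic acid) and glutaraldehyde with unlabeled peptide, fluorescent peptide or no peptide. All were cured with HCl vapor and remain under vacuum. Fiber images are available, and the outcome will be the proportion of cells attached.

Eligibility: The primary comparison will include only membranes whose first liquid after curing was 1 M NaOH, applied for 12 hours at room temperature with precautions for corrosives. An initial water or medium wash lets the peptide diffuse away, which would make an effective peptide appear useless.

Preparation: After the base, we will wash with medium until the pH remains that of unused medium, apply UV for 12 hours, and equilibrate in medium for 6 hours at 37 °C.

Primary outcome: A few hours after seeding, plates will be shaken for 10 minutes at 50 rpm. We will calculate attached / (attached + floating). Unshaken counts would include weakly resting cells, and proliferation discriminates poorly.

Comparator: Peptide-free membranes will receive identical processing, because alkali itself can change adhesion.

Retention check: We will measure fluorescence in both membrane and liquid across 24 hours in water or NaOH, then after another day in water. Standards will be pH-matched, with a dye-only alkali control.

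Scope: The treatment rests on one formulation and one base concentration. We will claim neither covalent bonding nor retention over weeks.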